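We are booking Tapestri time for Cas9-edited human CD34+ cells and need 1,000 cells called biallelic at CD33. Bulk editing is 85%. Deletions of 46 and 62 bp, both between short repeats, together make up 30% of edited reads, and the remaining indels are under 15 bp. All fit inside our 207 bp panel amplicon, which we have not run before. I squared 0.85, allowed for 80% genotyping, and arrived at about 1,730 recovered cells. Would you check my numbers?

I would provisionally double that number. Your two long deletions produce fragments of 161 and 145 bp. Below roughly 170 bp, alleles that have lost more than about 40 bp can go undetected in droplets, despite retaining their primer sites.

Base the booking on E × (1 − L), where E is bulk editing and L is the long-deletion share of edits. That gives 0.85 × 0.70, or about 60% visibly edited alleles, if the missed ones are counted as unedited. Keeping your rough assumption of independent alleles, about 35% of genotyped cells would be called biallelic. You would therefore need 1,000 / (0.35 × 0.80), or about 3,600 cells.

This is a cautious estimate from a narrow evidence base, so run a small pilot with matched bulk sequencing first. See whether the 46 and 62 bp alleles keep their bulk proportions. If they fall short, review their raw junction reads and the cells that failed filtering, and distrust the zygosity calls. If they hold up, no discount is needed. Either way, replace the squared estimate with the measured biallelic fraction.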